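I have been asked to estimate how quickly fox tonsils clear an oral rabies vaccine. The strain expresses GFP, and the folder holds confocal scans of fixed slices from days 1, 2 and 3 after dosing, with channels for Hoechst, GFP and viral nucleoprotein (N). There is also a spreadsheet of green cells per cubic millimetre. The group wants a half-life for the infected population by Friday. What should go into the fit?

I should recount the cells by N staining and fit those densities, keeping GFP as an annotation. The markers agree on day 1, but from day 2 N builds up and some heavily stained cells show no green. The spreadsheet treats those cells as cleared, as would a double-positive count.

I will find foci in the N channel, then accept nucleated cells whose cytoplasmic signal exceeds a cutoff from unvaccinated and secondary-only controls. I need to look for inclusions and flag debris or purely phagosomal signal. My denominator is all the volume surveyed, empty regions included.

The evidence for the mismatch is only qualitative, so I have no correction factor to borrow. For each fox I will calculate f, the share of N-positive cells without GFP. Requiring green multiplies the density by 1 − f, so a rising f could give me a half-life for a population that never shrank.

If N-based density falls roughly exponentially at rate k, I can report ln(2)/k. Since N can persist, I will label that a half-life of antigen-positive cells.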